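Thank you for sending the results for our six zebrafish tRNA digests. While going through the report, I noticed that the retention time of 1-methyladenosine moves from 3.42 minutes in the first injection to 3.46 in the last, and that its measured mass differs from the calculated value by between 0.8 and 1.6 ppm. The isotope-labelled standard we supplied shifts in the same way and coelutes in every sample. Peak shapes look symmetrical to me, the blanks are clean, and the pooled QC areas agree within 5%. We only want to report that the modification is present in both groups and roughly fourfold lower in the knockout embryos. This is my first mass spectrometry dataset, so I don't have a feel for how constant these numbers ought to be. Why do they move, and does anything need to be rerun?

Nothing needs to be rerun. Those numbers describe a well-behaved run, and the variation is what you should expect from a healthy instrument.

The retention shift is 0.04 minutes, or about 2.4 seconds. Small changes in column temperature, mobile phase composition and column equilibration cause this much drift over a sequence, particularly for a charged, early-eluting nucleoside such as 1-methyladenosine. What matters is that your labelled standard moves with it, which shows that you are following the same compound throughout. That coelution also supports the assignment over isomers such as N6-methyladenosine, which has the same mass but elutes considerably later on a typical reversed-phase column.

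The mass errors are equally ordinary. Each measurement depends slightly on calibration and on the number of ions being measured, and a common acceptance limit is 5 ppm. At an m/z of about 282, your largest error is less than 0.0005. Meanwhile, QC agreement within 5% means that instrument variation is far too small to explain a fourfold difference.

For the comparison, use the ratio of the analyte's peak area to that of the labelled standard. If the report hasn't already done so, normalize to the amount of digested RNA, ideally using unmodified nucleosides from the same injection. Plot the individual biological replicates and give the fold change with a measure of its spread or a confidence interval.

In the methods, you could write: "1-Methyladenosine was identified by accurate mass (within 2 ppm) and coelution with a stable isotope-labelled internal standard. Pooled QC peak areas agreed within 5%." You can go ahead and report that it is present in both groups and roughly fourfold lower in the knockout embryos.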